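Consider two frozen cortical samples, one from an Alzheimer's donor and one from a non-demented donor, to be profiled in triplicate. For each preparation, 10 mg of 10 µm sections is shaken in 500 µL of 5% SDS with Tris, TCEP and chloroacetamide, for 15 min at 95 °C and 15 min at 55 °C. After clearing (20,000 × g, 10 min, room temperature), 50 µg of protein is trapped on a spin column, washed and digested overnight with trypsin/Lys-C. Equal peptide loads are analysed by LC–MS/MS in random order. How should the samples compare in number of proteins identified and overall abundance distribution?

The two samples should give similar numbers of identified proteins, typically several thousand each depending on the instrument and acquisition method, and their overall abundance distributions should largely overlap. Most proteins will be found in both, and triplicates from one donor should agree somewhat more closely than preparations from different donors.

Brain is roughly 10% protein by wet weight, so 10 mg provides about 1 mg, far more than the 50 µg required. Thin sections heated in 5% SDS are extracted efficiently, including their membrane proteins, while TCEP and chloroacetamide reduce and alkylate the cysteines. Clearing at room temperature keeps the SDS dissolved, and the column washes remove it before digestion. Equal peptide loads then even out differences in yield, and random run order prevents instrument drift from consistently favouring either donor.

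One might wonder whether plaques and tangles resist extraction and are lost in the pellet, depleting the Alzheimer's sample. Some highly aggregated amyloid-β and tau may indeed remain insoluble. To change the overall comparison, however, that loss would have to remove hundreds of different proteins or a substantial share of the total protein. The resistant material is a small fraction of the tissue, dominated by a few species, so it matters for measuring those species completely but has little effect on the total count or the shape of the distribution.

Both profiles will be dominated by the same cytoskeletal, metabolic, synaptic and myelin proteins, with intensities spanning several orders of magnitude. Individual proteins may differ, with GFAP perhaps higher and some synaptic proteins lower in the Alzheimer's tissue, and proteins near the detection limit will come and go between runs. Those differences will sit within two profiles of much the same depth and shape.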